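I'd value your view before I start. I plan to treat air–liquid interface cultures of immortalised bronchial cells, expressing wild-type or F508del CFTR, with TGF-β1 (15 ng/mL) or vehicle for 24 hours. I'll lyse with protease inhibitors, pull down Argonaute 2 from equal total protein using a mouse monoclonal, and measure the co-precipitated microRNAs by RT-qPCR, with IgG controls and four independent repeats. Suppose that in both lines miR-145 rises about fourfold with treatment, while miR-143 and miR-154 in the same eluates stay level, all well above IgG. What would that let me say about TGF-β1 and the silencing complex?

Argonaute 2 holds mature microRNAs as guides, so your pull-down samples what is loaded in the silencing complex, with IgG showing the background. Might treated lysates simply yield more Argonaute 2? That would lift all three microRNAs together, yet miR-143 and miR-154 stay level in the very same eluates, so recovery can't plausibly explain a fourfold rise in miR-145 alone.

You could therefore say that TGF-β1 selectively increases the amount of miR-145 in Argonaute 2 complexes, relative to the other two, with either wild-type or F508del CFTR. That holds whether the cells make more miR-145 or load it more readily. I'd go ahead as planned.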